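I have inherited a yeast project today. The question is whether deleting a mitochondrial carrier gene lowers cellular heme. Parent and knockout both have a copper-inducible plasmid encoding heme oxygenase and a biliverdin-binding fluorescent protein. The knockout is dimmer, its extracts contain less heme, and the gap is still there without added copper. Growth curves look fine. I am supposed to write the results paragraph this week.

Which of these cultures lacked the plasmid? None. The reporter destroys heme to make its signal, the promoter may leak, and the knockout could respond to that drain differently from its parent. The extracts came from those same cells, and healthy growth tells me little about heme balance. Without the plasmid, this knockout might even have extra heme.

So I need both strains with empty vector, grown beside the induced and uninduced reporter cultures with the same medium, heme supply and harvest time. I will measure heme chemically per biomass and calculate R = knockout/parent for each condition. Only the empty-vector R answers the question, and I want pyridine hemochrome and porphyrin fluorescence, minus an unheated blank, to agree on it.

Then I will calculate log(R with reporter) − log(R without), with a confidence interval from independent cultures. An interval excluding zero means the construct changes the effect. An oxygenase blot of uninduced cells will check for leakage.

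I don't know whether yeast is affected. For now, my paragraph can only say that heme is lower in reporter-carrying knockouts.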